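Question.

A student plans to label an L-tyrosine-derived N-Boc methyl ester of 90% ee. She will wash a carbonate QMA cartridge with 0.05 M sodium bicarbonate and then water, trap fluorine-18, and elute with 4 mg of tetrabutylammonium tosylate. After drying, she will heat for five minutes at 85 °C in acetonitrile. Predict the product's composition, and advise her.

Model answer. The plan heats a delicate molecule with a reagent assumed to contribute nothing beyond its label. Anything reactive that travels with such a reagent can convert the intended compound into close relatives. In peptide analysis, for instance, amine bases bring traces of aldehyde that turn some of the sample into heavier, easily misassigned forms.

Her tosylate starts out nonbasic but displaces basic anions from the resin. These probably remove the proton at the stereocenter, which can then return on either face. She should expect nearly racemic product, with about three molecules of L to two of D. Assuming the starting purity would badly overstate her yield of L.

Neither apparent precaution solves this. Tosylate is only slightly better than hydroxide for an N-Boc methyl ester, and bicarbonate makes the aqueous eluate more basic than a water rinse, although its effect on ee is unmeasured. Protecting groups appear to matter much more. She should obtain an enantiopure N-trityl tert-butyl ester, which can retain over 99% ee even with hydroxide, rinse the cartridge with 2 mL of water only, and compare precursor and product on a chiral column shown to resolve the racemate.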